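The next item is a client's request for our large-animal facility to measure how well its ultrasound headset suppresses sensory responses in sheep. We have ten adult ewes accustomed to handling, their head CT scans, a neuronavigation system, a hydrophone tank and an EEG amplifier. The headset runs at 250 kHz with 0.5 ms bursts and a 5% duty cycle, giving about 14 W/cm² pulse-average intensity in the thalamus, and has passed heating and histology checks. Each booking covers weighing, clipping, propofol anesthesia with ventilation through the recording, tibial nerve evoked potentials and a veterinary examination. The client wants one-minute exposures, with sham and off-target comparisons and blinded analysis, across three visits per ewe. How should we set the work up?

A smaller tibial response after sonication could mean thalamic suppression, but we could also get one from deepening propofol anesthesia, a cooling limb or a shifting stimulating electrode. Sham sessions with identical timing should capture those drifts, provided we compare each recording with its own baseline. Ventilation limits carbon dioxide changes, and separate visits make carryover unlikely.

The headset could also act through hearing. Bursts of 0.5 ms at a 5% duty cycle repeat at 100 Hz, which can reach the cochlea through the skull even under anesthesia. A silent sham would not reproduce that, but the requested off-target exposure should do so reasonably well, along with scalp sensation and electrical pickup. Heating seems a lesser concern, since the time-averaged intensity is about 0.7 W/cm² and the device has passed its checks.

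That puts considerable weight on the off-target site. At 250 kHz, the wavelength is about 6 mm and the focal region may extend for centimetres, a sizeable part of a sheep's brain. A nearby control could still expose the sensory pathway. Equal suppression at both sites would then look like a nonspecific effect even if the headset worked as intended. We cannot judge the overlap without the beam profile, but our tank and CT scans let us settle it before using any animals. Ten ewes serving as their own controls should reveal a large, consistent effect, although a subtle one may remain uncertain.

We will book thirty sessions, giving each ewe target, off-target and sham exposure on separate visits about a week apart, in randomized, near-balanced order. Each will use the same propofol regimen and record responses before, during and after the one-minute exposure. Beforehand, we will map the beam and use each CT to choose a control path that clears the sensory thalamus and cortex at a similar distance from the ears. The blinded primary result will be the within-ewe difference in amplitude change between target and off-target exposure.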